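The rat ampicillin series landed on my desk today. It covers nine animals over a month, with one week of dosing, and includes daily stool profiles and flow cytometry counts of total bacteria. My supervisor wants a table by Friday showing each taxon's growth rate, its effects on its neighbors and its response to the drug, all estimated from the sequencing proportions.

Before fitting, I'll divide the counts by their grand mean and take the variance. If it approaches or exceeds 1, I won't interpret the growth column, because log-ratio and absolute Lotka-Volterra fits can then disagree completely on growth. I would have suspected interactions, the only term load multiplies, but they usually fare reasonably, and drug responses fare best. Support for this cutoff is slim, so I'll also fit proportions times scaled counts, use ridge for both models, subtract the reference taxon's absolute parameters, and correlate each class separately.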